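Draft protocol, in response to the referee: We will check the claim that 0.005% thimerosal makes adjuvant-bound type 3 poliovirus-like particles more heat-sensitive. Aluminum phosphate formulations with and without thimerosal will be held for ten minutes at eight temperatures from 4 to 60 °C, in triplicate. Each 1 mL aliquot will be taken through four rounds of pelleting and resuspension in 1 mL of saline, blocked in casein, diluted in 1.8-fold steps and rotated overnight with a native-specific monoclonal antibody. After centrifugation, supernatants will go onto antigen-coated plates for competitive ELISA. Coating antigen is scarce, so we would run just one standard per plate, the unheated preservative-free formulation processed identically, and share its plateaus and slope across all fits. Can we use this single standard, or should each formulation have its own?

A shared standard works if the formulations differ only in how much native antigen they present, so that their curves slide along the dilution axis without changing shape. I need to see whether anything else could reach the plate.

The obvious candidate is thimerosal itself, which might affect the antibody or the detection step. It starts at 50 µg/mL. If I assume a generous 100 µL remains with each pellet, four washes dilute it ten thousandfold, to about 5 ng/mL before the dilution series. Any held on the adjuvant would mostly be spun out again, and any released would meet a large excess of casein. I can't see that plausibly moving the plateaus.

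Mercury bound to capsid cysteines could survive washing, but any resulting loss of native epitopes is part of the effect being measured. Converted particles should simply stop competing for a native-specific antibody, shifting the curve sideways. A partly altered epitope could in principle change the slope, but I have no evidence for one, and the thimerosal samples have their own dilution series in which it would show.

Could particles be lost along the way? Some may leave the adjuvant in the washes, but the standard is processed identically, and a constant fractional loss only shifts a curve. Particles released by casein would still occupy antibody in the supernatant. Nonspecific antibody uptake by aluminum phosphate should be suppressed by blocking and be alike in both formulations.

At the plate, the upper plateau reflects uncompeted antibody and the lower one reflects background, so neither should depend on the preservative. Sharing them also stabilizes fits for heated samples that barely compete.

That leaves thimerosal lowering native antigen even without heating. The design already includes that formulation at 4 °C, so I can read this loss against the common standard and express each heating curve relative to its own 4 °C value. A separate standard would spend scarce antigen repeating that information.

I'm confident enough to keep the single unheated, preservative-free standard on each plate, with shared plateaus and slope, as drafted.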